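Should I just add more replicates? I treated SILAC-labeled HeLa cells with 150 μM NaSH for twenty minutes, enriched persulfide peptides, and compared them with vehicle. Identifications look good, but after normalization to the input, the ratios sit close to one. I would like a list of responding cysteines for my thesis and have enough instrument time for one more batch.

Spend that batch on a pilot of vehicle, NaSH and a polysulfide positive control (200 μM Na₂S₄, 30 minutes). Replicates alone cannot distinguish a failed assay from an absent response. Brief sulfide treatment can raise virtually nothing where polysulfide, or hours of slow donor, raises most sites. If only polysulfide shifts, your negative is credible. If neither shifts, check reagents, enrichment and normalization. Experience varies between labs: some cells gain total persulfidation after 1 to 24 hours with sulfide salts, a difference nobody has yet explained. Check total signal in your cells too.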